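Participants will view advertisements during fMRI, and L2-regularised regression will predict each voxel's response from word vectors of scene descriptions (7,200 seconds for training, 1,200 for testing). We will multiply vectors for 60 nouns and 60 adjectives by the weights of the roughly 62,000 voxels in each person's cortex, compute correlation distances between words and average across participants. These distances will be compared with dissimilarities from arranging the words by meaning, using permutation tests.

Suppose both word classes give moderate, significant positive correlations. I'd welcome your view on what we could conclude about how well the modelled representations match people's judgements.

I first wonder about using all 62,000 voxels, since many will be poorly predicted. To spoil the comparison, their contribution would have to overwhelm that of the informative voxels. Ridge regression limits their weights, independent errors tend to average out over so many voxels, and averaging participants helps further. Some dilution is possible, but dilution would make the match look weaker, and a significant one has been found regardless. I wouldn't doubt the result on that account, or assume that selecting voxels would greatly improve it.

Next I think about where the structure comes from. Each modelled pattern is a linear transformation of a word vector, and those vectors already place related words close together. Even random weights across this many voxels would largely preserve that geometry. Shuffling word labels tests whether the modelled distances agree with the judgements, which is the question posed, but it doesn't test whether the fMRI data improved the agreement. The inherited part could be large, so it limits any further claim about cortex. Such a claim would need comparison with the raw vectors and with models refitted to time-shifted responses, along with good prediction of the held-out 1,200 seconds.

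I would conclude that, at the group level, the modelled representations capture part of the structure of people's meaning judgements for both nouns and adjectives. Words with more similar modelled patterns tend to be placed closer together, more consistently than chance allows. The match is real but incomplete: for illustration, a correlation of 0.4 corresponds to about 16% shared variance, with some of the shortfall reflecting measurement noise and the constraints of arranging words. I'd report it as a moderate correspondence between the embedding-based cortical model and behaviour, leaving open how much the brain data add to the word vectors.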